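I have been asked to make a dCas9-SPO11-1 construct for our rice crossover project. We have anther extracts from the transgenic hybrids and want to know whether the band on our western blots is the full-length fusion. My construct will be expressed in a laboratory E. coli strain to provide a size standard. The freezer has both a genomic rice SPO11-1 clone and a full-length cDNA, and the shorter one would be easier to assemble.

I should use the cDNA and clone it in the ordinary way. I would choose differently for a fusion that had to work in rice meiosis. There, a cDNA version can fail to rescue spo11-1 sterility despite a correct reading frame, so I would keep the introns and test complementation. Missing splice forms or intron-dependent expression might be responsible, though neither is established.

My protein, however, will be made in E. coli and only has to run on a gel. The bacterium cannot remove plant introns, so the genomic clone would not give the intended product.

I will join the cDNA in frame to dCas9, match the linker and tags of the plant construct, and sequence the plasmid. Then I will blot induced and uninduced cultures to identify the product and run it beside the anther extracts.

A matching band will support the presence of intact protein. Whether that protein stimulates crossovers is something we must check in our own plants, given how mixed other groups' results are.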